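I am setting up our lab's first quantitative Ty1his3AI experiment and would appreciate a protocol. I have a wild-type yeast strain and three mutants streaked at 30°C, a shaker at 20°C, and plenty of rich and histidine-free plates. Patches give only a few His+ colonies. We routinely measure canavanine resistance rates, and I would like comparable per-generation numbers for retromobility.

A standard mutation protocol grows cultures to saturation and assumes that marked cells keep pace with the rest, which is unsafe for this reporter. Although insertions are heritable, the His+ proportion dwindles during regrowth. Early stationary harvests can also lower apparent rates by something like sixfold, and saturating every strain need not cancel the error.

1. Run growth curves at 20°C and pick a density at which all four strains remain exponential, such as 10⁷ cells/mL.
2. Inoculate independent cultures at 5,000 cells/mL from your 30°C cells and shake them at 20°C.
3. Harvest each strain when it reaches the chosen density. This matters most. Wild type needs about two days for these eleven doublings, and slower mutants need longer.
4. Plate on both media right away, with no recovery growth. Since your events are rare, enlarge the cultures instead of extending the incubation.
5. Check from viable counts that doublings were similar, and label your fluctuation estimates as apparent rates, stating phase and doublings.

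The size of the bias may differ in your background, so repeat key comparisons at a second harvest density.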